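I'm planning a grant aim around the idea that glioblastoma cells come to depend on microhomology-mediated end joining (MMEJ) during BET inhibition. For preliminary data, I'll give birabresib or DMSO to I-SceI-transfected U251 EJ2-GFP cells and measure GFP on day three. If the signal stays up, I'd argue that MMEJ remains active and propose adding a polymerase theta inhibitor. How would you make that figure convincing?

A sustained signal would not support that premise. In U251 EJ2-GFP cells, birabresib generates robust fluorescence by day three with no I-SceI at all. Your bars could therefore look alike whether MMEJ is intact or impaired, and more replicates would not separate those possibilities.

Start by adding birabresib and DMSO wells that receive no nuclease, matching the dose and exposure of the others. Compare their percentages of green cells, and set the difference beside your typical I-SceI-induced signal. A substantial rise disqualifies the figure as evidence that MMEJ is preserved.

Next, measure repair on pre-cut, non-replicating reporter plasmids. Give the drug 2 hours before transfection and run the cytometer 24 hours after it. Correct for delivery and expression using a transfection marker and wild-type fluorescent protein plasmids transfected in parallel under both treatments.

Expect birabresib to reduce the plasmid MMEJ signal strongly. That leaves its effect on chromosomal MMEJ open, but it gives you no grounds for saying the pathway is spared. Take that claim out of the draft, and frame the aim as a test of how the drug affects MMEJ.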